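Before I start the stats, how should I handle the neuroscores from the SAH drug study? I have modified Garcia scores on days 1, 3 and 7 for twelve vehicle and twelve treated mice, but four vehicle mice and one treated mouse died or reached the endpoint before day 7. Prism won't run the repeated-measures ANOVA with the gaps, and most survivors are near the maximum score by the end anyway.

I'd use a rank analysis that counts death or humane endpoint as the worst outcome. Those scores are missing because the animals did badly, so dropping them flatters the vehicle group and could hide a benefit. Prism's mixed-effects option accepts gaps, but fixes neither that bias nor the ceiling.

Give each lost mouse a value below the scale minimum, such as 0 on the 3 to 18 version, from its death onward, keeping its earlier scores. Compare groups at each day with exact Mann-Whitney tests. Use your prespecified primary day if you had one. Otherwise, report all three with Holm correction and state that the approach was chosen after data collection. Exclude technical deaths only under rules applied equally to both groups.

Plot every animal with medians and interquartile ranges, marking deaths with a different symbol, and add a survivors-only sensitivity analysis. Report mortality separately with Kaplan-Meier curves. Four of twelve versus one of twelve is inconclusive (Fisher's exact p is about 0.32).

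Near-maximal scores at day 7 are common in this model, so any difference then will mostly reflect survival, and no difference won't establish equal recovery. For the next cohort, prespecify an early score as primary and add a more sensitive late test, such as rotarod or adhesive removal.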